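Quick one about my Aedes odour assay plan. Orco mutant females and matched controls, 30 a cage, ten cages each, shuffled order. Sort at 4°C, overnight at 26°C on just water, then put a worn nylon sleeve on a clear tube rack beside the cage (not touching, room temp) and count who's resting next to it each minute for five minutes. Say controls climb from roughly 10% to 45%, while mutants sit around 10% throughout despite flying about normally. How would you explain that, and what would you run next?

Orco is the co-receptor required by the odorant receptor family, so its loss removes responses to many skin volatiles while sparing ionotropic receptors and carbon dioxide detection. A room-temperature sleeve outside the cage offers no contact cues and essentially no heat, which makes odour the obvious stimulus. For that reading to be wrong, something else would have to draw only the controls.

One candidate is the rest of the presentation: the sight of the sleeve, its moisture, or the breath of the person placing it. A genotype comparison alone cannot separate these from odour. However, they would have to produce a 35-point rise in controls and none in mutants, although vision, humidity sensing and carbon dioxide detection do not require Orco. They might assist an odour response, but are unlikely to explain the difference.

Another is that the mutants tolerate chilling and overnight fasting poorly, or carry an unrelated defect in motivation. Normal flight does not strictly prove readiness to seek a host. Still, the matched background, overnight recovery, equal baseline and normal activity leave little support for an impairment large enough to abolish the response.

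The best explanation is therefore that Orco-dependent smell is needed for females to gather beside human odour under these conditions. This does not imply that the mutants cannot find people, since carbon dioxide, heat and acids sensed through ionotropic receptors remain available from a live host. The next run should compare worn and unworn sleeves in both genotypes, on clean racks, with and without a defined carbon dioxide pulse. Controls should favour the worn sleeve, and mutants may recover some attraction when carbon dioxide is added. A warm target with carbon dioxide would confirm their motivation, and a heteroallelic mutant or rescue would secure the link to the gene.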